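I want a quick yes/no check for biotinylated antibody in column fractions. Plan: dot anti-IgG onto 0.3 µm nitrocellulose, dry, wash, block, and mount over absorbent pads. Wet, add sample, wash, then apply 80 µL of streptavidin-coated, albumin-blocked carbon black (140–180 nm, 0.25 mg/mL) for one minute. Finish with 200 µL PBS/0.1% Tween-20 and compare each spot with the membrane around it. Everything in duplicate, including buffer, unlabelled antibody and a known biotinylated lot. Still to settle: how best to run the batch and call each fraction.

A spot darker than its surroundings means biotinylated antibody is present. Carbon lodging in the pores could hide that contrast, but the particles are roughly half the nominal pore size, albumin-blocked, and followed by 2.5 volumes of detergent wash. Most unbound carbon should pass through, and any faint greying will also appear on the buffer control.

Run fractions and controls together with identical volumes and timing, resuspending the carbon first and letting each addition drain. Accept the batch when the known lot gives clear spots and both negatives give none. Call two visible spots positive and two blanks negative, and repeat disagreements. The simple visual call holds.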